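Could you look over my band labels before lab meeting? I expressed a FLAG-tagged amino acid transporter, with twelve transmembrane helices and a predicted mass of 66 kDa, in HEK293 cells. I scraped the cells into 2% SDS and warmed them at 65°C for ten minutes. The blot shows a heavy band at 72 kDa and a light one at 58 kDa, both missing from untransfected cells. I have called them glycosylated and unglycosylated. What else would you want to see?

I would want to see an unheated, gently extracted sample, because both labels may be wrong. Hydrophobic helices bind SDS unusually, so your glycosylated monomer could be the 58 kDa band. Direct SDS lysis and heat, even 65°C, can drive most of a transporter into a sharp aggregate band only about a quarter above the monomer. Untransfected cells would lack that band too.

Split one harvest and prepare half as before. Freeze-thaw the other half with protease inhibitors and pellet the membranes at 100,000 g for 30 minutes at 4°C. Extract them overnight at 4°C in buffered saline with 1% dodecyl maltoside and inhibitors, then spin again. Mix the supernatant with reducing SDS sample buffer and leave it overnight at room temperature. Blot the two preparations side by side.

If the harsh preparation gains 72 kDa signal at the expense of 58 kDa, the upper band is probably an aggregate. If it is unchanged, it may be a real modified form. Test glycosylation afterward. For lab meeting, mark both assignments as putative and give your lysis conditions.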